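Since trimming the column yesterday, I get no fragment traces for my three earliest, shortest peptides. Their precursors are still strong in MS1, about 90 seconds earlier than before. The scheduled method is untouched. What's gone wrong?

Those three peptides are almost certainly eluting before their scheduled windows open. Trimming the column moved them earlier, but the method still looks for them at the old times. MS1 runs throughout, so you see the precursors, but they have gone by the time the instrument starts fragmenting those masses. A 90 second shift is enough to put a peak outside a two minute window centred on its old position.

To confirm, open a raw file and compare each precursor's elution time with its first MS2 scan. If the scans start after the peak, you have your answer. If they do cover the peak and contain fragments, the problem is extraction, so update the retention times or widen the time filter in your software and reimport.

To fix the schedule, run your standard once unscheduled, or with windows of about five minutes, and recentre every target, because the later ones may now be close to their edges too. Check the new times in matrix and update heavy and light entries together. I'd keep three to four minute windows for the early peptides, which tend to move most, provided you still get about ten points across each peak. Make sure the MS2 experiment's overall start time and any divert valve switch are early enough as well.

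Ninety seconds is quite a lot if you only removed a small piece. If the times keep drifting or the peaks are broad, remake the connection and check that you equilibrate with about ten column volumes. If the peptides now sit near the solvent front, start at 2 to 3% acetonitrile and keep the sample solvent at least as weak.

Fragments that were never acquired can't be recovered, so reinject the affected samples. If they are irreplaceable, the MS1 areas may be usable, especially with coeluting heavy standards. After future trims, one unscheduled standard before the queue will catch this.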